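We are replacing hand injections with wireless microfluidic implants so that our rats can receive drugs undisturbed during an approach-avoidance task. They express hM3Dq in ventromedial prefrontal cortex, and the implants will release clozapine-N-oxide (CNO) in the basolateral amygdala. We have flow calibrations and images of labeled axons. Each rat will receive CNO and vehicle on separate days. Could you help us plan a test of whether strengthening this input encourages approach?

First establish that CNO strengthens it. However the drug arrives, hM3Dq on these terminals can suppress evoked transmission, by roughly a third in slices. The evidence is thin, labs report mixed results, and the effect in vivo is unknown, so check your own preparation.

Co-express channelrhodopsin and hM3Dq in pilot rats, with channelrhodopsin alone in controls. After about six weeks, cut amygdala slices without the prefrontal cell bodies. Record excitatory currents of about 100 pA at −70 mV in picrotoxin, giving two flashes 50 ms apart every 30 seconds. Collect five stable minutes, add 10 μM CNO, and average the final five minutes.

Test 100 × (CNO − baseline)/baseline against zero, allowing for either direction. A smaller first current with a larger second-to-first ratio suggests reduced release. Neither measure should change in controls.

Implant the cohort for an activation study only if transmission rises, and include receptor-free rats and locomotor tracking in your crossover. Otherwise, consider optogenetic terminal stimulation, which needs its own validation and may recruit collaterals.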